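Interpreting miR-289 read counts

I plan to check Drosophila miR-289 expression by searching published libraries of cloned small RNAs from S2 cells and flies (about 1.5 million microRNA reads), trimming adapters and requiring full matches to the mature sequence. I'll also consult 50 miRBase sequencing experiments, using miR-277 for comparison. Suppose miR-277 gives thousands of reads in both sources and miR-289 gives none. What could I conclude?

You could conclude that miR-289 is not expressed at an appreciable level in the S2 cells and fly material sampled. It is therefore a poor candidate for a regulator in those cells, and its annotation as a real microRNA is open to doubt.

The search is deep enough for zero to be informative. No reads among 1.5 million puts its share of the libraries below roughly two per million, at 95% confidence. Thousands of miR-277 reads show that the libraries and search recover a real microRNA, and the 50 miRBase experiments extend the absence across many preparations.

Cloning does favour some sequences, because ligation depends on the ends and folding of each RNA. Could that hide miR-289? Biases of tenfold or even a hundredfold are plausible, but a microRNA as abundant as miR-277 would still leave tens to hundreds of reads. To give none, it would have to be recovered thousands of times less efficiently, and consistently so across both sources, despite differences in adapters and protocols. Bias readily distorts the ranking of microRNAs, but it is a very unlikely explanation for the complete disappearance of an abundant one.

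Trace expression, or expression confined to rare cells or unsampled conditions, remains possible. The appropriate wording is that miR-289 was undetectable in these datasets, whereas miR-277 was readily detected.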